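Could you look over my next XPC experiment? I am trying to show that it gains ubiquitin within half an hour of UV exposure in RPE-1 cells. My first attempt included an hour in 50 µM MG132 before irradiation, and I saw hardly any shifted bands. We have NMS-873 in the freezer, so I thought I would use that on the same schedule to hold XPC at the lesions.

That swap may reproduce your problem. Either pretreatment can suppress a ubiquitylation burst, probably by stranding ubiquitin in existing conjugates. The loss can exceed anything gained by trapping, even when a protein builds up on chromatin.

Leave both drugs out initially. Harvest 5, 15 and 30 minutes after UV, using denaturing lysis and nuclease, and pull down XPC. Calculate ubiquitin per recovered XPC relative to unirradiated vehicle. Since labs disagree about this effect, test it at your peak time with pretreated and vehicle dishes, each with and without UV.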